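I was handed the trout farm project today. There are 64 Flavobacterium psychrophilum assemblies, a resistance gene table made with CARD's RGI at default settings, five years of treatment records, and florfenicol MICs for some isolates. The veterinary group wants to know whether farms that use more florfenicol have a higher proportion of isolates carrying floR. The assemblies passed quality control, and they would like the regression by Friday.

My outcome variable is carriage, so I need to know what a zero in that table means. It only means that nothing passed CARD's bitscore cutoff. That cutoff can be so tight that a full-length floR with 99% protein identity is classed as Loose and never printed. If such a variant dominates on the heavily treated farms, I could erase a real association.

So I will rebuild the table before fitting anything.

1. I will rerun every assembly with `rgi main --include_loose`.
2. Whatever the category, I will keep hits with at least 80% identity and 80–120% of reference length, aligned across most of the reference. Those values are unvalidated, so I will sort by identity and check that they separate good matches from background.
3. I will run ResFinder on all 64, keeping imperfect matches. Intact genes supported by both tools count as present, and disagreements get a direct alignment.
4. I will compare calls with the MICs, remembering that gene and phenotype can disagree.

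Then I can run the regression, with zeros labelled "not detected" and my versions and thresholds recorded.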